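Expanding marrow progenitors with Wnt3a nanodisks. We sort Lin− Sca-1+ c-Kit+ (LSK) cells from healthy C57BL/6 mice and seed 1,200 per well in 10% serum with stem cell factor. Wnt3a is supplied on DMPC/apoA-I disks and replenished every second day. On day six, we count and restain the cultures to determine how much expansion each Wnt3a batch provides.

1. Plate buffer, empty-disk and Wnt3a-disk wells. Expect empty disks to raise both total and LSK counts, so a comparison with buffer alone would overcredit Wnt3a. HDL's reputation for restraining progenitors comes mainly from mutant or fat-fed mice and LDL-stimulated cultures, and does not predict these wells.
2. Match lipid composition, lipid and apoA-I doses, residual detergent and feeding, so that only Wnt3a differs between disk preparations. Titrate empty disks over all six days, because the evidence is limited and the effect may vary with dose.
3. Multiply viable cells by their LSK fraction. Report both total and LSK numbers, since a steady percentage can conceal growth.
4. Divide empty by buffer for the carrier effect, and loaded by empty for the Wnt3a effect. Calculate these within each independent sort and use paired comparisons, because baselines vary.
5. Keep the empty-disk wells even if their β-catenin is unchanged, as disks can expand cells without detectably stabilizing it.
6. Transplant before claiming more functional stem cells, because LSK describes only surface markers.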